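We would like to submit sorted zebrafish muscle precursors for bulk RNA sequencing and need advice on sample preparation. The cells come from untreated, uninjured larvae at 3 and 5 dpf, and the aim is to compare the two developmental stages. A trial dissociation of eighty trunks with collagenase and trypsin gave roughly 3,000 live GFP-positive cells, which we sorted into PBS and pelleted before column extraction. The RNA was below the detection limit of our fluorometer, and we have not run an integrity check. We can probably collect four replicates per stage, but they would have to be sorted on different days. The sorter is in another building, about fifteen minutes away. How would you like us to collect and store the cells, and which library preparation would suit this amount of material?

Please sort directly into lysis buffer, and plan on a low-input, poly(A)-primed library such as SMART-Seq mRNA. Your 3,000 cells should be plenty. They probably contain only a few nanograms of RNA, so the fluorometer result is unsurprising, although pelleting may also have lost many cells.

1. Keep dissociation time and trunk region consistent, then hold the cells on ice. Carry them to the sorter as a suspension and filter just before sorting, aiming to finish within an hour.
2. Use a 100 µm nozzle and gate live, single, GFP-positive cells, with DAPI and a GFP-negative control. Collect the same number per sample, ideally 2,000 to 3,000.
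3. Sort into 350 µl of RLT Plus with 1% beta-mercaptoethanol in a low-binding tube. Keep the sorted volume below about 35 µl.
4. Vortex, spin briefly and freeze on dry ice at the sorter. Store at -80°C and send the lysates on dry ice.
5. Have all samples extracted together with an RNeasy Plus Micro kit, eluting in 14 µl, and checked on a Bioanalyzer Pico chip. Aim for a RIN of at least 7, though scores are unreliable near the detection limit.
6. Prepare all libraries in one batch and sequence to about 25 to 30 million reads each.

Sorting on different days is fine provided each day includes both stages. Stagger your crosses by two days, use independent clutches for each replicate, alternate the sorting order and include day in the analysis. Avoid collecting all of one stage first, because stage and batch would be inseparable.

Run one pilot at each stage before committing, as 5 dpf trunks can be harder to dissociate. If recovery remains poor, sort a few hundred cells straight into the library kit's lysis buffer, within its volume limit, and skip extraction. If the RNA is consistently degraded, shorten the digestion or use a random-primed, low-input kit with zebrafish-compatible rRNA depletion.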